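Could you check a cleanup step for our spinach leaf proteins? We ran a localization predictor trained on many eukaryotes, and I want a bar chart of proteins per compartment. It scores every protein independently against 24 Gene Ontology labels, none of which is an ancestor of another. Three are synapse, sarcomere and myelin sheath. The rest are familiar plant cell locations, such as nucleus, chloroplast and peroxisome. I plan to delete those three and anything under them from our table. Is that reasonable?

Yes, go ahead. Deleting a branch causes trouble when terms used for real plant biology lie beneath, or regulate, a term marked as absent from plants. That can happen with detailed biological process annotations. In that case you would build an allowed set upward from experimental annotations across plants, review the conflicts, and move unsuitable predictions to their closest allowed ancestors.

Your labels, however, are not nested. Nothing in your table lies below those three, so deleting them cannot take a plant label along. Each remaining compartment also has its own independent score, which the deletion leaves unchanged.

1. Save the raw output, then drop the synapse, sarcomere and myelin sheath columns.
2. Apply your usual score thresholds to the remaining 21 labels.
3. Count proteins with no passing label as unassigned, so that they stay in the total.
4. Draw the chart, explaining in the legend that locations are predicted and that a protein may appear in several bars.

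Name the three omitted labels in your methods, and the cleanup is finished.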